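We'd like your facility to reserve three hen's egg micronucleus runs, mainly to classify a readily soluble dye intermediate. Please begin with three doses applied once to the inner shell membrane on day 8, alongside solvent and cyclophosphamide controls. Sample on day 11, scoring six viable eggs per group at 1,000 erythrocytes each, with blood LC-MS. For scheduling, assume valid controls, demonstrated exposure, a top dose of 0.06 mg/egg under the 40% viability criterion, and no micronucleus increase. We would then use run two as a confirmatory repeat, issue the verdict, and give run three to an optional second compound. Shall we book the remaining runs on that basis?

A top dose of 0.06 mg per egg is very low for an assay that can accommodate tens of milligrams of a tolerated substance. The intermediate dissolves readily, so the ceiling comes from toxicity to the day 8 embryo. That matters because a compound can kill the embryo by an unrelated mechanism at doses below those needed to produce detectable chromosome damage.

Several other explanations for a negative are covered by your assumptions. A valid cyclophosphamide response shows that the eggs can activate a promutagen and that the scoring detects micronuclei. Six eggs at 1,000 cells each is a reasonable design, and blood LC-MS rules out failure to absorb the compound. However, finding it in blood does not establish that the dividing erythroid cells received enough to make the negative persuasive. An identical repeat would face the same ceiling and could simply reproduce an uninformative result.

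The ceiling may depend on the day of treatment. Embryos grow quickly at this stage, and by day 9 they may tolerate appreciably more, while dosing then still leaves about two days for micronucleated cells to appear by day 11. Better tolerance is not guaranteed for this compound, but trying the later application addresses the main weakness of the first run. It could also yield a positive that needs confirming, so the third run cannot yet be promised elsewhere.

Reserve all three runs, but use run two for day 9 application, with doses extending upward from 0.06 mg to locate the new viability limit, and keep day 11 sampling. Hold run three for the dye intermediate until those results are in. If run two is valid and negative up to its own toxicity limit, issue the negative verdict with the achieved doses stated and release the last slot to the second compound. If it is positive or equivocal, use run three to repeat the day 9 schedule before classifying.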